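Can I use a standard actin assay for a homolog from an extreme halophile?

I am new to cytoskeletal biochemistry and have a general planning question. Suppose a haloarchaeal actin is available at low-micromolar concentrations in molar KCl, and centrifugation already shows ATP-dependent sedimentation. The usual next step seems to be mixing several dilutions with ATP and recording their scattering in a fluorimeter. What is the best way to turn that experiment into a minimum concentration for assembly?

A quick run could lead you to report that the protein does not polymerize, or that its threshold lies above your whole range. Such an actin can sediment well and yet produce no measurable scattering, even after hours, unless a crowding agent is present.

Start with your most concentrated sample and add 3 mM MgATP, with and without about 17.6% PEG 8000. Run ADP and no-protein controls under both conditions. You want a clear ATP response with ADP near background. Inspect for crystals, because PEG can reduce KCl solubility, and leave PEG out if the signal is good without it.

Next, hold a dilution series at 37 °C for three hours. Measure at 90° and 315 nm, checking some tubes again later for a plateau. After subtracting matched blanks, fit I = b + m·max(0, C − Cc), where C is total protein, b is baseline, m is slope and Cc is your threshold.

This can closely match PEG-free pelleting. Only one protein underpins the advice, however, so measure both and call them apparent values.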